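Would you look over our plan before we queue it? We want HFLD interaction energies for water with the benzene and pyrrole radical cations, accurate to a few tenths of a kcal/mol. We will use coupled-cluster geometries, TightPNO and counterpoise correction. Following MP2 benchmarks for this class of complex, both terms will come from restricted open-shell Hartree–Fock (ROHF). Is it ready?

Your evidence concerns the right molecules but another method. A benchmark tests a whole recipe, and an ingredient that wins in one recipe can lose when combined with something else.

That happens here. In MP2, unrestricted Hartree–Fock (UHF) gives errors above 1 kcal/mol for these complexes, while ROHF is excellent. In HFLD, expect about 0.2 from UHF and 0.5 from ROHF, which would use up your tolerance. Spin polarization might explain UHF's advantage, but the cause is unsettled, as is the direction of your error.

Make one change before queuing. HFLD needs restricted orbitals for dispersion alone, so obtain the reference interaction energy from counterpoise-corrected UHF calculations. Derive quasi-restricted orbitals (QROs) from them for the dispersion you add, taking care not to copy the QRO energies into the reference term. Let your own ⟨S²⟩ values decide whether anything more is needed. Check both cations and both complexes, regarding a departure of about 0.2 from 0.75 as a warning. If contamination is strong, calculate ROHF and QRO totals too, and use DLPNO-CCSD(T) to decide among them.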